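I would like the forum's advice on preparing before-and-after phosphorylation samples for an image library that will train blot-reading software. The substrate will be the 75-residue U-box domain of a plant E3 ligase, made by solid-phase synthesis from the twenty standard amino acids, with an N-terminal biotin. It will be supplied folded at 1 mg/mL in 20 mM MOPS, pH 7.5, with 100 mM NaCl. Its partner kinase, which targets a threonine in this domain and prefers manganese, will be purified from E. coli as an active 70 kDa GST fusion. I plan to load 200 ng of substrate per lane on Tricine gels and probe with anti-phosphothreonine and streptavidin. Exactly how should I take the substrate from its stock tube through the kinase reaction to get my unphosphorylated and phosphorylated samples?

We should first check whether anything could spoil the simple comparison with and without ATP. A synthetic domain made from standard amino acids carries no phosphate, so our starting material is a true negative. It arrives folded in MOPS and salt, which neither chelate manganese appreciably nor precipitate it, so we need no buffer exchange.

Could the additives disturb the fold? With a RING domain we might worry about structural zinc, but a U-box is held together without it. The terminal biotin is unlikely to obstruct the threonine. The kinase may autophosphorylate, but at 70 kDa it runs far from our substrate, which is roughly 75 × 110 = 8,250 Da plus biotin.

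So we can use an ordinary reaction. We thaw the stock on ice and prepare two tubes, each with 5 µL of substrate, or 5 µg, and 0.5 µg of kinase. Each will have a final volume of 50 µL containing 20 mM MOPS at pH 7.5, 50 mM NaCl, 5 mM MgCl₂, 2 mM freshly added MnCl₂ and 1 mM DTT. We start one with neutralised ATP to 0.5 mM and give the other the same volume of water.

After an hour at 30 °C, we stop each with 50 µL of twofold reducing Tricine sample buffer and heat at 70 °C for ten minutes. We now have 5,000 ng ÷ 100 µL = 50 ng/µL, so we load 200 ÷ 50 = 4 µL per lane on duplicate blots, one for each probe.

Our two precautions are to transfer briefly onto 0.2 µm PVDF, since such a small domain could pass through, and to block with biotin-free BSA, since milk contains both biotin and phosphoprotein.

We can be fairly confident of similar streptavidin bands in both samples and a phosphothreonine band at that position only with ATP. The reaction may not reach completion, but our before-and-after images do not require that.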